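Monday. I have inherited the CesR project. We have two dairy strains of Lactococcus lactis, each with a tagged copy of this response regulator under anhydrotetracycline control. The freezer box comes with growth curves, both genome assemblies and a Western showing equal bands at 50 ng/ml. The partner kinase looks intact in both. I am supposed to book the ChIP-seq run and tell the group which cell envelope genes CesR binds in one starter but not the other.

Above all, I need to run both strains at two doses and read the peaks against measured phosphorylation. Equal bands could conceal a roughly fivefold difference in phosphorylated fraction, and that can hide sites in either strain. More inducer might rescue sites in the less phosphorylated strain while adding background in the other.

I'll try 50 and 200 ng/ml, confirming that the lower dose gives clean peaks or restores regulation and that the higher one raises protein on a Western.

All four conditions go on Phos-tag gels. Phospho-aspartate is labile, so my extracts stay cold and unboiled, apart from a heated control. The fraction is shifted/(shifted + unshifted). Multiplying by abundance suggests which strain needs more induction, though I can't use that as a normalization.

Then I'll do replicated ChIP-seq in parallel, including untagged and uninduced controls. Everything gets the same cutoffs: enrichment above four and an irreproducible discovery rate below 0.05. A site is shared if each strain passes at either dose. I'll report the doses separately too.

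Peak totals won't tell me activity, since lower phosphorylation can weaken promoter peaks while adding others elsewhere. I'll plot enrichment site by site, split into promoter and non-promoter groups, and revisit absences at a relaxed cutoff. Weak peaks that grow with induction over identical DNA would suggest a global activity difference. Opposite shifts between the groups could also reflect phosphorylation. Persistently poor signal may need another dose.

Even absence at both doses isn't proof of specificity. I'll repeat ChIP-seq in a kinase-deficient version of the more phosphorylated strain, see which sites come and go, and inspect remaining candidates for missing genes or altered promoters. Mutant transcriptomes will help establish regulation, since high induction only shows where CesR can bind, and weak low-dose binding may be physiological.

The two-dose evidence is thin and correlational, and other labs' results are mixed, so that kinase mutant is my check that this applies here.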